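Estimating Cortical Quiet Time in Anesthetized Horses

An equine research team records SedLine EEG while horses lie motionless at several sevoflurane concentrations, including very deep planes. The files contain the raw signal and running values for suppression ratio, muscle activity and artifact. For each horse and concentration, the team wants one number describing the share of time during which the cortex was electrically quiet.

A heavily suppressed cortex produces a nearly flat signal, which SedLine sometimes flags as artifact in motionless dogs. Background noise may be responsible, although that is untested.

Let f be the fraction of time flagged, A the percentage of flagged time that is suppressed, and B the corresponding percentage for unflagged time. Overall suppression is then

S = fA + (1 − f)B.

Discarding flagged time leaves only B, so the shortfall is

S − B = f(A − B).

Whenever flags favor flat stretches, A exceeds B and routine cleaning understates suppression. Conversely, when f approaches zero, S approaches B, which can still be very high. Low artifact therefore cannot establish light anesthesia.

It follows that both portions need reading. Examine the raw signal beside suppression ratio and muscle activity, counting nearly flat stretches with quiet muscles and acceptable impedance as probable suppression. Calculate S = 100 × suppressed time / total time for each horse and concentration. Canine evidence is slight and may not apply to horses, so report S, B and f to show whether exclusion matters here.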